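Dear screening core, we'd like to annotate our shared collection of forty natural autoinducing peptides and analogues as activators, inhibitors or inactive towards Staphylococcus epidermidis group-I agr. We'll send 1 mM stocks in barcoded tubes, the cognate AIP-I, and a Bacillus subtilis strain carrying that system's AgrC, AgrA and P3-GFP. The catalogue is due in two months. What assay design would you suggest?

Thanks for the details. Your labels will be read as facts about one organism, although the receptor will be housed in another. Rehousing a receptor can change both the strength and the direction of its responses.

In this receiver, some native inhibitors activate somewhat when added alone, for reasons still unknown. A single-addition screen could therefore catalogue them under the opposite heading.

Because receiver responses can't simply be transferred to S. epidermidis, we propose two arms. After measuring the window with vehicle and saturating AIP-I, we'll test each peptide alone, and also at 1 µM against 200 nM AIP-I, with known inhibitors in both arms. Apparent activators will go through competition too. Anything that raises fluorescence alone but lowers it against AIP-I will be reported as "partial agonist in Bacillus, possible native inhibitor". Please keep the entries provisional until you've confirmed their direction in an S. epidermidis reporter.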